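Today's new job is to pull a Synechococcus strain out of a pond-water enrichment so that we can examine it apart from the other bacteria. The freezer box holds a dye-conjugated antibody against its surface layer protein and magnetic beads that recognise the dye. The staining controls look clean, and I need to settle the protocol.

Clean controls tell me nothing about bacteria riding on my cells, and those would stay through the column washes. I need to loosen them first. Once antibody and beads are on, I will remove any serum, digest with 0.25% trypsin-EDTA at 37 °C for 15 minutes, and only then run the column. Signal and capture can survive that, although I cannot assume so for this organism. I will keep an untreated half for comparison, digest more briefly if recovery slips, and judge purity by plating and sequencing.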